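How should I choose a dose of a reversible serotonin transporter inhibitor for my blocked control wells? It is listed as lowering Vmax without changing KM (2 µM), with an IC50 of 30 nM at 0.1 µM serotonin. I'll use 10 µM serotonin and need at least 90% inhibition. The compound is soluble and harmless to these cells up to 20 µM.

You are carrying a potency from one substrate concentration to another. That can mislead when substrate changes the supply of the conformation an inhibitor prefers. Serotonin turns more transporters inward, so an apparently noncompetitive compound can become about threefold more potent at 10 µM.

But you only need to exceed a minimum block, and extra potency would just take you further past it. You also have room for a generous excess. At a hundred times the listed IC50, even a purely competitive inhibitor would block about 95% at your serotonin concentration. Use the customary hundredfold excess, 3 µM, and go ahead.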